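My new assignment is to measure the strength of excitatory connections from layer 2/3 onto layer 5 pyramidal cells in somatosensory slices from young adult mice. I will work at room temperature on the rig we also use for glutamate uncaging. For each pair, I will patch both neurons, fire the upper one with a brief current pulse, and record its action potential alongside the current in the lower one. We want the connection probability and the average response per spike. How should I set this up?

This pathway makes me think of the trouble with uncaging maps. There, released glutamate also recruits parvalbumin (PV) interneurons, and about a third of the upper-layer input seen with those cells silenced goes undetected. If I were estimating input from flashes, I would map with and without halorhodopsin silencing.

My stimulus, though, is current through a pipette into one neuron. It does not directly excite the surrounding PV cells, and I will see the presynaptic spike on every sweep that I accept. Ordinary paired recording is the right method, and it needs no virus or yellow light.

First I will choose healthy pyramidal cells well below the cut surface, noting their depth and separation. After breaking in, I will keep the layer 2/3 cell in current clamp and adjust a short pulse until it reliably gives exactly one spike. I will voltage-clamp the layer 5 cell near chloride reversal and monitor series resistance throughout, rejecting recordings that drift beyond a limit set beforehand.

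Then I will collect a few dozen sweeps per pair, leaving about ten seconds between them so that the synapse can recover. I will discard any sweep without a presynaptic spike, align the rest to the spike peak, and average them. A connection should appear as an inward current at a short, consistent latency that stands clear of the baseline noise.

For strength, I will take the mean amplitude across all accepted sweeps from a connected pair. Sweeps with a spike but no response stay in, because release failures are part of how the synapse behaves. For connection probability, I will divide connected pairs by all pairs tested, bearing in mind that slicing cuts some axons.

I will report both quantities with the number of pairs and their distances, and go ahead with standard paired recordings with the PV cells left active.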